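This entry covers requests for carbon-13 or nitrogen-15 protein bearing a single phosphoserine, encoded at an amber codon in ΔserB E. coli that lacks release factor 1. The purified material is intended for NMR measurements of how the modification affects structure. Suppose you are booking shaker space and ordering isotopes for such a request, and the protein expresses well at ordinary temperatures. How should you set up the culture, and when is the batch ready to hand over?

1. Grow at low density in complete labelled medium at 37°C. High-density labelling gives abundant full-length protein that mostly lacks phosphate. This is known in one strain of this type, where warm, low-density growth restores roughly 80–90% phosphorylation or better. Treat other strains' phosphorylation as unknown until measured.
2. Induce with 0.11 mM IPTG near an OD600 of 0.8 and harvest about 4 hours later, since longer expression might allow phosphate loss.
3. Run a Phos-tag gel, because yield says nothing reliable about phosphorylation. Hand over the batch when nearly all of it runs slower than an unphosphorylated control.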